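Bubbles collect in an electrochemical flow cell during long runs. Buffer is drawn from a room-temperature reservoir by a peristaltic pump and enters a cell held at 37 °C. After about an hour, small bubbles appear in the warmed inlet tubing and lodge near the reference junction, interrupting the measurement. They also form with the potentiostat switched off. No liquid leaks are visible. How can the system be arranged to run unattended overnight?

Degas the buffer before it reaches the cell and add a little back pressure. Air-saturated buffer becomes supersaturated when warmed to 37 °C, which explains the bubbles in the warm inlet, and their appearance with the potentiostat off rules out electrolysis.

I'd arrange the system in this order:

1. Hold the reservoir at 39 to 40 °C, stirred and loosely capped, starting a couple of hours early so that it sheds excess gas there. Ten to fifteen minutes under vacuum gives a head start, but won't last overnight alone because air redissolves.
2. Keep the suction line short and the pump below the reservoir. Use PEEK or FEP where possible, since silicone is very permeable to air.
3. Put a membrane bubble trap immediately before the cell, inside the heated zone and after any warming coil. A vertical chamber of a few milliliters also works if you can tolerate the dead volume.
4. Run the flow upward through the cell, with the outlet at the top and the reference junction away from any high point.
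5. Add about 0.1 to 0.2 bar at the outlet with a regulator or narrow tubing, provided the seals tolerate it and buffer isn't forced into the reference electrode.

If the buffer can't stay warm all night, leave it cool and use an inline vacuum degasser. For bicarbonate buffer or measurements that need oxygen, skip the vacuum and equilibrate the warm reservoir with the appropriate gas mixture.

Prime thoroughly, since leftover bubbles seed new growth, then run for three hours while you can watch. If bubbles appear before the heated section, remake the suction fittings and replace the pump tubing, as either can admit air without leaking liquid.

For the overnight run, load 50% extra buffer and set an overload cutoff, because losing reference contact can drive the potentiostat to its limit and damage the working electrode.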